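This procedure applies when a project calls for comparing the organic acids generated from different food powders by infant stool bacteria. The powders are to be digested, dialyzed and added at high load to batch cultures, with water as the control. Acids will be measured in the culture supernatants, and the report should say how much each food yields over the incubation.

1. Carry the water control through digestion and dialysis, so that it matches the foods in handling.

2. Sample every vessel immediately after inoculation. This is the essential step, because food cultures often differ in acids already, even after extensive dialysis. A comparison made only at the end cannot separate that difference from later gain.

3. Centrifuge 1 mL without delay at 13,000 × g for 5 minutes at 4 °C and hold the supernatant at −80 °C, to preserve the concentrations as sampled. Repeat at the endpoint.

4. Work out ΔC = C(t) − C(0) for every acid and vessel. Use ΔC(food) − ΔC(control) as the first-choice correction, since it allows for both the starting level and the control's drift.

5. Describe the result as net change. Acids are consumed as well as made, and some can fall.

6. Decide what the data support. Plain endpoint subtraction is acceptable when measured starting gaps are negligible beside the effect. Otherwise, present baselines with corrected changes. Where baselines are missing, give final concentrations only and do not rank foods by production.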